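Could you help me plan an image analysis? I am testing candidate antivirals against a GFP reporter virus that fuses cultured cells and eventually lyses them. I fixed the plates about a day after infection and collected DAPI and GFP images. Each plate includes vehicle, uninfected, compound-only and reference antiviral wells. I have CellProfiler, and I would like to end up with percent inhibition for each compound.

The most important part of your pipeline will be detecting syncytia from DAPI alone. Dying cells lose GFP quickly, and some syncytia stay attached after going dark. A count of green cells treats all their nuclei as uninfected. Vehicle wells probably lose the most signal because their infection is furthest along, which can hide real inhibition.

1. Segment the nuclei, checking that your size filter keeps large clumps.
2. Set a GFP threshold from uninfected wells and measure the area above it.
3. Join closely spaced nuclei with SplitOrMergeObjects, then filter the clusters by area or nuclear count. Adjust the cutoffs until you recover syncytia marked by hand, including dark ones, and find almost none in uninfected wells of equal density.
4. Report nuclei, GFP area, syncytium count and cluster area per imaged area. Cluster area matters because counts can drop as syncytia merge.
5. If you want one score, take the fraction of nuclei in either a GFP region or a syncytium, counting each once. Use DAPI-positive area throughout if the nuclei cannot be separated. Validate this score against your images.
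6. For each infection measure, calculate percent inhibition as 100 × (vehicle − treated) / (vehicle − uninfected), with control means from the same plate.

Your reference antiviral should reduce GFP and syncytia while preserving cell number. Low GFP with many syncytia suggests advanced infection or quenching, whereas low GFP with few nuclei suggests toxicity or detachment. Check the compound-only wells for drug-induced clumping.

The size of the bias is not established, so overlay the masks and measure the share of dark syncytia in each condition. Clustering cannot recover detached cells. Before your next run, do a time course with GFP, brightfield and Annexin V, and fix at or just before the GFP peak.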